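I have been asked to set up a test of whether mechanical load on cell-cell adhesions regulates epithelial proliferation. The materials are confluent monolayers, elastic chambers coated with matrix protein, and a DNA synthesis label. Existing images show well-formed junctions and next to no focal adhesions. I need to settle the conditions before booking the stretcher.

Those images cannot rule out matrix signaling. Strain may still turn on focal adhesion kinase (FAK), encouraging enough growth to conceal suppression by junctions. Alongside vehicle controls, I will compare stretched and static monolayers with FAK blocked two hours beforehand and throughout. Control and α-catenin knockdowns will get that same blockade. I am looking for reduced labeling under stretch that emerges with the inhibitor and is lost with α-catenin depletion. Since experience elsewhere is mixed, I will measure phospho-FAK with and without strain and drug to see whether this reasoning applies to our cells.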